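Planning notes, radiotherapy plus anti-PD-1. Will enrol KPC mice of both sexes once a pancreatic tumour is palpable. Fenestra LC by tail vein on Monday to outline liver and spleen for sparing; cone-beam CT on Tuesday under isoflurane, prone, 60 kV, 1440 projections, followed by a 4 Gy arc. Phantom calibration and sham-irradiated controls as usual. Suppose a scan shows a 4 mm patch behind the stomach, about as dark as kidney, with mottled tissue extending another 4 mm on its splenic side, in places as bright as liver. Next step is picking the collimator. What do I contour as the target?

The dark patch looks like the easy target, since unenhanced tumour should resemble kidney and the contrast is meant to mark what I spare. But that assumes iodine stays in liver and spleen. Fenestra LC is a lipid emulsion, and it will have had a day to travel. Particles can escape abnormal vessels and be retained by macrophages, which are plentiful in KPC tumours. Perfusion is poor and uneven, so one mass could contain both a dark region and speckled deposits. Brightness alone cannot clear that tissue.

Could the mottling simply be spleen? The side is right, but at this resolution I would expect a fairly evenly enhanced, smooth strap that I can follow through the slices. Breathing blur and beam hardening at 60 kV are also possible, although they should produce smeared edges or streaks, and neither readily explains 4 mm of tissue continuous with a mass.

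Bowel is the more serious alternative. Hepatocytes clear this agent into bile, so by Tuesday gut contents could be patchily bright. A loop should continue as a tube beyond the lesion, often with gas inside, whereas this is described as an extension of the patch. My enrolment rule matters too: a 4 mm nodule tucked behind the stomach would be difficult to feel, while an 8 mm mass fits a palpable tumour comfortably. If I cover only the dark part, I risk leaving half the tumour or more outside the field and confusing a geographic miss with failure of the combination.

I'll contour the dark patch and the mottled extension together, about 8 mm across, and choose a collimator that adds a breathing margin, probably 10 to 12 mm. I think tumour is the likelier explanation, though this scan cannot make me certain. Before delivering the arc, I'll use a quick ultrasound to confirm that the two regions form one solid mass, trimming only what proves to be bowel or spleen.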